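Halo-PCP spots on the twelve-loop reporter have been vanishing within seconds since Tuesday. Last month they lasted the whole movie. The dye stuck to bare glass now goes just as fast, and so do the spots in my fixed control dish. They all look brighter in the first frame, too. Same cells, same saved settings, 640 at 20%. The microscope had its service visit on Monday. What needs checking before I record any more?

Check the 640 power at the sample, because the service has very likely left 20% delivering more light. Brighter first frames and faster bleaching, even on bare glass, point to excitation.

- Measure power at the objective with the beam straight up, and compare with earlier records or the engineer's readings. Ask about realignment, recalibration or a removed ND filter.
- If power is unchanged, check for a smaller illuminated field or altered TIRF angle, since either can raise local intensity.

Without an old reading, lower the power until first-frame counts match last month's at identical camera settings, then confirm that spots last again. Add an ND filter if you can't go low enough. Check the other lasers, log the milliwatts, and flag movies since Monday as unreliable for dwell times.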